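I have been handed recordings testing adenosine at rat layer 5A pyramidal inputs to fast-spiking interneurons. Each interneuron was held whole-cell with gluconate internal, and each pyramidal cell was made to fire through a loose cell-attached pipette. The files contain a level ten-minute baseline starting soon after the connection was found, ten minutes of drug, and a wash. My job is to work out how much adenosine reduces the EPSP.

I will divide each connection's mean EPSP during the settled drug response by its baseline mean, including failures, and subtract that from one to get fractional inhibition.

Would such an early baseline mislead me? It could if the pyramidal cell were held whole-cell, because presynaptic dialysis appears to raise release at this synapse, nearly doubling responses over 20–30 minutes. But these cells were stimulated through intact membranes, so nothing dialysed them, and the baselines are level. I need no waiting period or partner replacement. I will check access resistance and recovery as usual, then summarise across connections.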